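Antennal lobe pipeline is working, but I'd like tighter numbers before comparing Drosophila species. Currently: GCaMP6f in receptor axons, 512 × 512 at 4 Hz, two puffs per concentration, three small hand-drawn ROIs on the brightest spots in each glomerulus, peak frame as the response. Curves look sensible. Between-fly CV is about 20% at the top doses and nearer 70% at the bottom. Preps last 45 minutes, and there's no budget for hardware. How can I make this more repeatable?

Your biggest gain is probably in the analysis, since tiny ROIs and a single peak frame both amplify noise in weak responses. Try the first three changes on existing data.

1. Use one ROI covering each whole glomerulus, drawn from anatomy after motion correction. This averages more photons and avoids selecting bright noise. It also pools more axons, which helps weak responses stand out from spontaneous firing.
2. Replace the peak with mean ΔF/F over a fixed window, say one to two seconds from odor arrival. Subtract background and use three to five seconds of baseline.
3. Fit each fly's dose-response curve and compare log EC50 where it plateaus. This helps separate sensitivity from species differences in GCaMP expression. Terminal calcium also depends on synapse number and presynaptic inhibition, so check spike dose-response curves before attributing a shift to the receptors.
4. Give five or six puffs at low doses and keep two at the top. Thirty puffs a minute apart fit your prep, including solvent blanks and a repeated reference odor to track rundown.
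5. Match age, sex, rearing temperature and focal plane, make dilutions fresh, and interleave species within days.

To see what's left, compare variation within and between flies. If repeat puffs disagree, more trials will help. If they agree, add flies, which are your unit of replication. Judge progress by the SD too, because CV inevitably rises as the mean nears zero. Your 20% at the top is already good.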